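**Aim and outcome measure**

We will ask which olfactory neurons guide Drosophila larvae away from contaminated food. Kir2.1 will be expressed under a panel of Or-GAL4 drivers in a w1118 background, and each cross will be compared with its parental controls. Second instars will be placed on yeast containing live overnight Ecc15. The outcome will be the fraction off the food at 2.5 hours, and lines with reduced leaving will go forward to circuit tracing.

**Arena.** All genotype comparisons will use LB agar. On plain agar or agarose, even w1118 larvae stay on this food, so silencing would have no escape to reduce and relevant neurons could be dismissed. We suspect that the bacteria need nutrients from the plate to generate the cue, but the design does not depend on that explanation.

**Stimulus.** We will mix 100 µL of cells at OD600 200 in PBS into 0.5 g of yeast and rest 100 µL patches on the plates for 30 minutes at room temperature.

**Validation.** Before screening, parental controls will receive clean and contaminated yeast on LB and plain agar in parallel. On LB, we expect most to leave Ecc15, roughly 80% or more, and to stay on clean yeast. Failure to leave on either surface will prompt a dose check and a w1118 positive control with fresh Ecc15 on LB.

**Inference.** Each plate will count as one replicate, and every genotype will have clean-yeast controls. We will advance a line only if it leaves Ecc15 less than both parental controls in sessions where those controls escape normally on LB.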